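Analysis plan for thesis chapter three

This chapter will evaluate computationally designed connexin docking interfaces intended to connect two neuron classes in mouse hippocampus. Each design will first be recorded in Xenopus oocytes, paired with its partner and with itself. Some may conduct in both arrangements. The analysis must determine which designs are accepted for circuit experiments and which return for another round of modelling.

Self-coupling will be judged in mammalian cells, at several doses through and above the intended hippocampal expression. An oocyte positive alone will not reject a design, because it can coexist with no detectable mammalian self-coupling. As that observation is confined to one variant at a single high oocyte dose, each design will be decided on its own data.

**Docking.** Separate HEK293FT populations will receive green-tagged or far-red-tagged constructs, starting at 250 ng DNA. After 16–18 hours, they will be co-plated overconfluent on fibronectin for 20–24 hours, and membrane localization will be verified. Flow scores will be 100 × dual-labelled cells / all labelled cells, after doublet removal, with six replicates. Each design will be paired with itself, its partner, Cx36, Cx43 and the other hippocampal connexins.

**Controls.** Every dose series will include wild-type and partner positives, plus incompatible pairs expected to score about 1–3%. If positives fail, trafficking or the assay will be corrected before interpretation. Designs with background self-scores will advance, and the rest will be tried at restricted expression or remodelled.

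**Conduction.** About ten Cx43/Cx45 double-knockout HEK293FT pairs will be patched per condition, including Cx36. One labelling and selection rule will apply to all transfected conditions, to avoid favouring intended partners. Both cells will be held at −45 mV, and each stepped in turn from −160 to +70 mV in 200 ms pulses. The two baseline-subtracted junctional currents will be averaged over the last 50 ms at +70 mV, with values above 100 pA counted as coupled. Currents will be compared with untransfected knockouts, roughly a fifth of which are expected to couple, by one-tailed rank-sum tests with false discovery rate correction.

**Animals.** Mice expressing each variant in both neuron classes will be compared with untreated and intended-pair mice.

**Decision.** Designs that self-couple in mammalian cells at the required expression will return to modelling. Where only the intended pair couples and alters the circuit, it will be accepted for the expression range tested.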